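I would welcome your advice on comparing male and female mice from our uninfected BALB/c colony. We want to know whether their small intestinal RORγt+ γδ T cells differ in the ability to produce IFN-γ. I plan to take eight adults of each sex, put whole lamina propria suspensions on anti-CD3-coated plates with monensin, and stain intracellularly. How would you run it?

A cytokine-positive event arises when a cell makes the protein during culture and monensin holds it inside. Your percentages therefore reflect what the stimulus draws out. These cells yield negligible IFN-γ with anti-CD3 or PMA/ionomycin alone, so your plates would make both sexes look incapable. They do produce it when IL-23 precedes PMA/ionomycin.

Plate each suspension in uncoated wells in supplemented RPMI 1640 with 10% FBS. Give IL-23 at 40 ng/ml for 3 hours, which reveals more producers than IL-12 at 20 ng/ml. Follow with PMA at 50 ng/ml, ionomycin at 750 ng/ml and monensin (GolgiStop, 1 μl/ml) for 3.5 hours more.

Stain viability and surface markers first, then RORγt, IFN-γ and IL-17A. Select live CD45+CD3+TCRγδ+RORγt+ singlets negative for CD4, CD8, CD19 and TCRβ, and count IFN-γ+ cells on both sides of the IL-17A gate. Process males and females together each day, and compare their total IFN-γ+ percentages as capacity after IL-23 priming.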